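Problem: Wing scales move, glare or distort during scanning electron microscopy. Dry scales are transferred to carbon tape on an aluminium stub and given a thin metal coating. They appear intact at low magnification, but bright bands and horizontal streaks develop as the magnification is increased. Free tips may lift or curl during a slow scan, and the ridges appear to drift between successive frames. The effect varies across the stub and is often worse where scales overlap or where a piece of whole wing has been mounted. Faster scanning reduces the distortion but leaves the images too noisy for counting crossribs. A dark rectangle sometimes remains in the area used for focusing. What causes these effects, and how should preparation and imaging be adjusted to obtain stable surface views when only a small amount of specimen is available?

The main cause is charging. Scales are insulators, and a thin coat often fails to connect overlapping or raised parts to the stub, so trapped charge deflects the beam and moves the free tips. Beam heating can add permanent curling. The dark rectangle is usually hydrocarbon contamination, although it can also be charge if it fades after a rest.

Make these changes in order, starting with the existing stub to save material.

1. Lower the dose. Start at 2 kV with a small probe current, around 10 to 50 pA, and a working distance near 5 mm. A tungsten instrument may need 3 to 5 kV. Try the chamber secondary electron detector, which is usually less sensitive to charging than the in-lens detector.

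2. Average fast frames. Combining 16 to 64 frames at 100 to 300 ns per pixel, with drift correction if available, reduces noise while limiting local charging. Use only the magnification needed to count crossribs.

3. Improve grounding. Run a little silver or carbon paint from the edge of the wing piece to bare aluminium, keeping it from wicking into the scales, and dry it fully.

4. Recoat from several angles. Add about 5 nm of platinum or gold-palladium with tilt and rotation, in short bursts to limit heating. A total of 10 to 15 nm is acceptable for counting, though it inflates width measurements.

5. Mount new scales singly. Use an eyelash to lay each one with its whole length touching the tape, and leave the stub overnight in a desiccator to reduce outgassing.

6. Focus on a neighbouring area, then shift to the target and capture immediately.

To separate the causes, compare an isolated, flat scale with an overlapping one. If only the latter misbehaves, grounding is the problem. If both drift steadily in one direction, suspect tape creep or the stage. Should charging persist, use a backscatter detector or variable pressure at roughly 30 to 50 Pa, accepting some loss of resolution.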